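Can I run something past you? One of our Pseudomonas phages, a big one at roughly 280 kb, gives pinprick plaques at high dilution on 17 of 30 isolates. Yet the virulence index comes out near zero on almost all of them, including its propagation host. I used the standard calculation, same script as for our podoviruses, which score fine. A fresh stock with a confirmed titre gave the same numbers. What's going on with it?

Most likely it's a slow jumbo phage that the standard index underrates. The calculation stops when the control reaches stationary phase, and some Pseudomonas jumbos lyse cultures only after that, so they score near zero even on good hosts. Plaques at high dilution show that it replicates, and large particles diffuse poorly through agar, which explains the pinpricks.

Not all jumbos lyse late, so look at the raw curves first for a dip or plateau outside your integration window. Rescore all your phages over a fixed 0 to 24 hours at the same MOI, rerunning if your reads stopped earlier. Divide the infected area under the curve by the control's, taking below 0.8 as a working cutoff if that's outside control variation. Report speed separately as the time the cumulative ratio first falls below 0.8.

If it still looks inactive, run the propagation host for at least 24 hours, starting at about 10^6 CFU/mL, with MOIs from 0.01 to 10. Titre free phage at the start, six hours and the end, and check viable counts and microscopy at six hours and the end.

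Rising titres with late suppression would support slow kinetics, so use the lower inoculum too, rerunning the podoviruses identically for comparison. If viable counts fall while OD stays high, swollen cells, aggregates or biofilm are masking killing, and counts are the better readout. If the titre never rises, suspect poor adsorption in broth. Many Pseudomonas jumbos need type IV pili or flagella, so try gentler shaking, along with 2 mM calcium and magnesium.

Confirm host range by efficiency of plating in 0.3% top agar, which should enlarge the plaques. I'd keep those 17 isolates as hosts and report liquid suppression separately for all 30, since tiny plaques are easily missed.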